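A quick look at purified mitochondria suggests that flies lacking parkin accumulate little of a damage mark called phosphorylated ubiquitin. Whole-fly extracts show plenty. The marked mitochondria are swollen or broken, and probably separate into the fractions discarded during purification.

Genome software can mislead in a similar way. When FALCON-Phase separates two parental copies, it trims sequence ends that fail to align, so real genes can appear absent. The mechanisms differ, but each procedure appears to preferentially drop the unusual material being sought.

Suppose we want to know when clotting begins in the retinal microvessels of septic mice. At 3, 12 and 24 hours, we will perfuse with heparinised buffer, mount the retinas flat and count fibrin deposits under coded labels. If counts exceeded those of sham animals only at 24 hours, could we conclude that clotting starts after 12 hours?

The count follows a clearing step, and such steps underrepresent whatever is least able to stay put.

| Case | Selecting step | Material at risk | False reading |
|---|---|---|---|
| Fly | Centrifugation | Damaged mitochondria | Little damage |
| Genome | Trimming | Unaligned ends | Missing genes |
| Retina | Perfusion | Loose young clots | Late onset |

The result would date only the first detectable deposits that withstand flushing. In mouse cerebral malaria, early brain coagula are mobile and short-lived, and are probably washed away. Whether septic retinas behave similarly needs testing.

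Trimmed sequence can be recovered from the input file, but fleeting clots must be caught as they occur, without perfusion. Withhold heparin, label the circulation with fluorescent fibrinogen, and film septic and sham retinas for 15–45 minutes at the early times. Then perfuse and stain those same eyes. Coagula visible in life but missing from the mounts would show that onset must be dated from live recordings.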